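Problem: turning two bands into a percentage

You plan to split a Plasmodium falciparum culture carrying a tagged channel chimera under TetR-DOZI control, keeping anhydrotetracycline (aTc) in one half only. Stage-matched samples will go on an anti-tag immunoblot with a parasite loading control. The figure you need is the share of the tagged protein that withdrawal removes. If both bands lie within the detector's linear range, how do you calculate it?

The two bands arise from one line whose translation of the target is permitted by aTc and repressed without it. Such a line can have impaired transport even on aTc, so the unmodified parent matters when you ask whether function is normal. Your figure concerns only how much protein withdrawal removes, and the +aTc half is the correct starting point for that. Subtract background and divide each band by its loading control. Calculate percent removed as 100 × (1 − corrected signal without aTc / corrected signal with aTc). Average over independent cultures and report that value.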